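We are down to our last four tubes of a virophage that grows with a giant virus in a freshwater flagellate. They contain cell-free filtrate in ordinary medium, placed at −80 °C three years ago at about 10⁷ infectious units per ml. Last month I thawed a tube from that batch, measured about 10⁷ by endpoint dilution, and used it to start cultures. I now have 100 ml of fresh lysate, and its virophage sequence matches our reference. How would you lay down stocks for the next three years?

Freeze aliquots of filtrate, just as before. Some virophages, notably the mavirus-like ones of Cafeteria, reportedly lose infectivity as frozen particles, and those are better archived by integration into host cells that are then cloned and cryopreserved. Yours kept its infectious titre through three years at −80 °C. Endpoint dilution measures the ability to multiply, so you already have the relevant evidence for the period you need, and there is no reason to build carrier lines.

1. Spin down the cell debris and remove the giant virus with the filtration procedure used for the old batch. Keep the filtrate cold while you work.
2. Add a sample to host cells alone, and confirm that they stay healthy and that the giant virus does not multiply.
3. Titrate the filtrate by making tenfold dilutions in replicate wells containing host and giant virus. Score virophage multiplication as you normally do, and include wells that receive no virophage.
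4. Dispense single-use portions, such as 0.5 ml, into labelled screw-cap tubes. Match the previous medium, tube type and freezing procedure, since those are the conditions you know work.
5. Set aside about twenty tubes as a master stock and use the rest for experiments. Put them at −80 °C, divided between two freezers if possible.
6. After a week, thaw one tube and titrate it. Use this value to calculate doses, since it describes the material people will actually pipette.
7. Record the harvest date, passage number, sequence and titre. Keep the four old tubes as an earlier-passage backup.
8. Check a tube about once a year and after any freezer failure. Discard leftovers from thawed tubes.

When the working tubes run low, grow the next batch from a master tube so that passages do not accumulate. Continue to maintain the flagellate and its giant virus by your established methods, because you will need both to use the stock.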